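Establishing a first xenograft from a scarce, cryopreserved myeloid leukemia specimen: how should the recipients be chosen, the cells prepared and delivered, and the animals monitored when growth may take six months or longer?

Use female mice aged 6 to 8 weeks, ideally three to five. NBSGW suits long experiments and needs no irradiation. NSGS is better for cytokine-dependent samples, but can skew clones and develop inflammatory disease.

Thaw quickly, dilute slowly into warm medium with serum and DNase, and remove T cells with CD3 beads. Save a baseline DNA aliquot, then inject 0.2 to 1 million viable cells intrafemorally in about 20 µL, with anesthesia and analgesia. If OKT3 coating is your only T cell control, use the tail vein, because T cells placed in bone may survive and cause graft-versus-host disease. This varies between labs, so check CD3 with either route.

Weigh weekly and bleed monthly for human CD45, CD33, CD19 and CD3. Aspirate marrow at weeks 12 to 16, since blood can stay negative despite engraftment. Keep healthy mice for nine months or more, confirm patient mutations in any graft, and freeze marrow and spleen cells at harvest.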